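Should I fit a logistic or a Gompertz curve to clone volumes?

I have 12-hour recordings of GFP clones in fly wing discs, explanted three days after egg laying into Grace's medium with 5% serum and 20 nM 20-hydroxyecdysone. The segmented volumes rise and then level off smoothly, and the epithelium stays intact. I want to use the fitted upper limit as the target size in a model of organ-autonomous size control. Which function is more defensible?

Repeat the culture with about 8.3 ng/ml adenosine deaminase (ADA) before fitting either curve. Both will return an upper limit, but neither can tell you whether the disc or the medium set it. Your recipe was designed mainly for older discs. Young explants may be held back by extracellular adenosine, which secreted enzymes would clear in the larva, and normal morphology doesn't exclude that.

Put sibling discs into ADA or vehicle as you dissect them. Calculate each clone's hourly rate as ln(V₂/V₁)/(t₂ − t₁), plot it against time, and count late mitoses. Include unimaged discs to reveal phototoxicity. For orientation, well-supported young tissue should double in very roughly eight to eleven hours.

If ADA prolongs growth, your original asymptote depended on the medium and shouldn't enter the model as a target size. If it doesn't, look at oxygen supply, compression and insulin signalling before claiming autonomous arrest. Methoprene is reportedly unhelpful. The case for ADA rests on qualitative experience and the best dose is unsettled, so you may need to titrate your batch.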